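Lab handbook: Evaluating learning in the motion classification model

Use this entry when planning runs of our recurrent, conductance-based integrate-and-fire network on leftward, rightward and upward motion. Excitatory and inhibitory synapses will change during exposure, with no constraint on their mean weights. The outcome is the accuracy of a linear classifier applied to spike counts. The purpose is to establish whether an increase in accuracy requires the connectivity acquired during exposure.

Because mean weights are unconstrained, training can change the excitation/inhibition balance along with the wiring. When it strengthens inhibition in three-stimulus classification near ceiling, with inputs that strongly favor plasticity, the balance change alone yields nearly all of the gain. Freezing and shuffling nevertheless drops accuracy to chance, for a reason still unidentified. That collapse is therefore no proof that the gain needed acquired connectivity.

1. **Calculate synaptic strengths before and after exposure.** For excitation and inhibition separately, multiply the mean peak conductance, including learned weights, by the decay time and the absolute difference between resting and reversal potentials. Weights alone omit duration and driving force.

2. **Divide inhibitory by excitatory strength to obtain g.** The final value is your control's target. If every connection type's mean strength is unchanged, the untrained baseline already serves as that control.

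3. **Otherwise, build a matched random network.** Take new weights from the initial distribution, multiply the inhibitory ones by final g/initial g, and disable plasticity. Moving g from 3.5 to 12, for example, takes a factor of about 3.4. This is the essential step, because it supplies the final balance without any learned arrangement.

4. **Test the initial, trained and matched networks on the same motion inputs.** Fit each a fresh classifier, since their responses differ. Use held-out responses and several seeds so that overfitting or a lucky draw cannot decide the result.

5. **If the matched network falls well short, match more.** Equalize each connection type's mean strength and the firing rates, irregularity and synchrony during stimulation, because one ratio does not fix these. A persisting gap could stem from arrangement, weight distribution or ongoing plasticity.

6. **Limit the claim to what was tested.** Recovery explains neither the trained network's mechanism nor a shuffled network's failure. State how much of the gain the matched network recovers, and report that this amount does not require learned connectivity.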